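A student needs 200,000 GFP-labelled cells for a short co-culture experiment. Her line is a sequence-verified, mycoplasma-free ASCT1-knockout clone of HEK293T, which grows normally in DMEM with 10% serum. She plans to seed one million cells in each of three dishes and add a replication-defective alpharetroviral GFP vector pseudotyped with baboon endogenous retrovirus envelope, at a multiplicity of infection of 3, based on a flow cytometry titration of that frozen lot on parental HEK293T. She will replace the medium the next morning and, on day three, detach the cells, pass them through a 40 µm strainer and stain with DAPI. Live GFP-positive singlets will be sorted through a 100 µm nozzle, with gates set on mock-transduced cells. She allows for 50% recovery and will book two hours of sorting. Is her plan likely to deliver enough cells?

Receptor availability is the first thing I would examine, because the vector was titrated on parental cells and will be used on a transporter knockout. Baboon endogenous retrovirus envelope does use ASCT1 for entry. However, it also uses ASCT2, which HEK293T cells express well and which this knockout should leave intact. Losing ASCT1 might lower the effective titre somewhat, but I would not expect it to block entry. An independent loss of ASCT2 in this clone is possible, though nothing described suggests it.

Next I consider the vector itself. Alpharetroviruses are avian in origin and do not replicate productively in human cells, but a pseudotyped vector needs only to enter, integrate and express GFP. The titration already demonstrates GFP delivery in this cell background, and using the same frozen lot accounts for freezing losses. The clone divides normally, which favours transduction, and three days should be enough for visible fluorescence.

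Then I work through the numbers. At 50% recovery, she needs 400,000 live, positive singlets. A multiplicity of 3 would ideally transduce about 95% of cells. Even if the effective titre fell tenfold, roughly a quarter would be positive, giving about 780,000 from the three million seeded, before any growth. By day three, I would roughly expect ten million cells or more, depending on dish size, so there is ample room for losses during harvesting and gating.

The sort also looks comfortable. At a rough rate of 2,000 events per second through a 100 µm nozzle, she could examine three million cells in 25 minutes. HEK293T cells clump, but straining and singlet gating address that, while DAPI separates cleanly from GFP and mock-transduced cells provide a suitable negative gate.

I would tell her to go ahead as planned. With ASCT2 available for entry and such a large numerical margin, the risk of falling short is low, and I am quite confident that she will collect 200,000 cells.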